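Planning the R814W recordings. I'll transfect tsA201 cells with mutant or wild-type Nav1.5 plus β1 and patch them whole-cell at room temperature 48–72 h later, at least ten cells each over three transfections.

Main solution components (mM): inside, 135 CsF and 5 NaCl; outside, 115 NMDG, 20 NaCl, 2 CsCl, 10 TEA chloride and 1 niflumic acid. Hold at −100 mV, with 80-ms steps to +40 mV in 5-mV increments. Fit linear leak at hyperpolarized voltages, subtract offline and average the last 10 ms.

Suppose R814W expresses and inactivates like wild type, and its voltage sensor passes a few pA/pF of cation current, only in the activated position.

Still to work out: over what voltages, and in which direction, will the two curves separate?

The expected direction follows from the ion gradients. A cation pathway through the voltage sensor would see 140 mM small cations inside and only 22 mM outside, since NMDG and TEA should pass poorly. With similar caesium and sodium permeabilities, it would reverse at roughly −45 mV. Because it is shut at rest, subtracting leak fitted at sufficiently negative voltages preserves it.

If this experiment gave a wrong answer despite good seals and linear leak, the likeliest hidden cause would be the unblocked central pore, whose late current survives subtraction. However, inactivation is nearly complete by 70 ms. A residual of a few tenths of a percent of a peak of a few hundred pA/pF gives roughly 1 pA/pF or less. Caesium barely permeates that pore, so this current is inward over most of the range and vanishes near the sodium reversal potential, about +35 mV. With matching expression and inactivation, it is also largely shared by wild type. It could slightly distort the curves near the activation threshold, but could not produce several pA/pF of extra outward current at positive voltages.

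The curves should therefore overlap at hyperpolarized voltages and separate from roughly −40 to −30 mV upward, with R814W increasingly outward and the gap reaching a few pA/pF at +40 mV. Any inward difference just below reversal should be tiny, because the driving force is small and few sensors are activated. The exact onset depends on selectivity and the mutant's activation curve.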